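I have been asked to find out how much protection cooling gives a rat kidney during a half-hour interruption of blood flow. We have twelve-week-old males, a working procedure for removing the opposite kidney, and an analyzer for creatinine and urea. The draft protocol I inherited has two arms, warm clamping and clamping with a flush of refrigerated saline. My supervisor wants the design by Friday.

The obvious move is to run both arms and call the difference the benefit of cold. But that changes fluid and temperature together, and I should expect the saline arm to do worse. Warm clamping this brief is mild, with creatinine falling by day 3. Saline-flushed kidneys can peak higher and remain necrotic on day 5.

So I need to cross fluid with temperature, giving saline and histidine-tryptophan-ketoglutarate (HTK) preservation solution each at 4 and 15 °C. I expect similar damage from both saline arms and less from HTK, particularly at 4 °C. If so, my answer is that the value of cooling depends on what fills the kidney.

I will keep the warm clamp arm and add shams and an unflushed incision-and-repair arm, because opening the vessel could itself hurt. Every ischemic arm gets exactly 30 minutes. I will draw blood at baseline and on days 1, 3 and 5, with separate animals for earlier histology.

Not every lab sees this pattern, so I will pilot it first and test two-sided.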